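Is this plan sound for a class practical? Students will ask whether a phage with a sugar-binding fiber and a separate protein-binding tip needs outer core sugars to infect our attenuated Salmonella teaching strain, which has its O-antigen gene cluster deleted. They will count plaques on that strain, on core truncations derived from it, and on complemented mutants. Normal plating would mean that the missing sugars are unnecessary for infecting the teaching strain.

Yes, it is sound. That inference becomes unsafe when the starting strain is smooth, because shortening its core also removes O-antigen and can give the phage access to a protein that bypasses the missing sugar. Your starting strain has no O-antigen to lose, and your question concerns that same strain.

Run the practical as written. Have students score the missing sugars as unnecessary on this host when plating is normal, and score that part of the core as required when a mutant resists until complemented.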